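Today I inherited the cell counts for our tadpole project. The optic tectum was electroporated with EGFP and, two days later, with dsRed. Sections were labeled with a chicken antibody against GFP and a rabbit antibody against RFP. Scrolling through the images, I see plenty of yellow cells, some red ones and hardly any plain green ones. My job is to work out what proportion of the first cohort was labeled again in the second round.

I must first stain tectum that received only EGFP, using both primaries, both secondaries and the same fixation and microscope settings. Some rabbit antibodies against RFP also detect EGFP. In that case my whole first cohort could look yellow without any second labeling, while dsRed-only cells would still look red. Simply tallying these images cannot separate those explanations.

I know of only qualitative evidence from one antibody in cell culture, so I will let the control judge ours. I will check red intensity over the full range of green brightness. Should I find red, I will drop anti-RFP and see whether it vanishes. If it does, I need a different antibody and fresh controls. If it stays, I will investigate secondaries, channel leakage and autofluorescence.

Calling every green cell EGFP-only would work if each cell could carry just one reporter, but mine could carry both. I will calculate double-positive cells over green cells only when my red threshold excludes EGFP-only cells and still captures cells in a matching dsRed-only control.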